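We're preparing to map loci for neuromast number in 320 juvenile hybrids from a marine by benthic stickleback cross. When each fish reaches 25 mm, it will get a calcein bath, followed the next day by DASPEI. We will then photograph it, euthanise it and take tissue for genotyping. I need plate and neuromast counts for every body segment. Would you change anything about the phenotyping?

Each hybrid meets DASPEI just once, at the endpoint, and that settles it. Unreliable neuromast labelling is a concern when the same developing stickleback is stained over and over. Even there the evidence is word of mouth and differs between labs, so a time course would call for a check against siblings on their first stain. Your fish have no earlier exposure, and one round of calcein and DASPEI shows both structures well enough to score each segment in hybrids. Phenotype all 320 as you describe and map the counts.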